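X-ray absorption is meant to tell a chemist whether an air-sensitive lanthanide complex is still divalent. I've been reading that some such complexes peak almost exactly where their trivalent forms do, so good samples seem spoiled. The distinction lies in a faint shoulder, present only in the trivalent spectrum. What I take from this is that chemically different things needn't land in different places.

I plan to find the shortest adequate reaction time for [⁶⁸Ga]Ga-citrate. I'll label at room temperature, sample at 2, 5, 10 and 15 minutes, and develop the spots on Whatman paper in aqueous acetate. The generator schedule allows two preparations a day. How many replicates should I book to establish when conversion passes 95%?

My curve also relies on position to distinguish two chemical states, and if they overlap, every replicate will repeat the same mistake. Free and citrate-bound gallium are my two states. On paper, the free form can split, with peaks around Rf 0.2 and 0.95, the faster underneath the product. Whereas the X-ray overlap condemns good samples, mine would flatter incomplete reactions, and I'd stop too early. Nor do I have a shoulder to look for.

I'll pencil in three preparations and adjust for their scatter, but the first session goes to checking iTLC-SG silica strips, since laboratories report mixed results. The buffer will be 1.36 g sodium acetate trihydrate and 0.58 mL glacial acetic acid in 100 mL water. Eluate should give only a peak near Rf 0.1, and product one near 0.9. Once that holds, each time point gets two iTLC-SG strips, one in acetate for conversion and one in acid-citrate-dextrose to reveal colloid at the origin.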